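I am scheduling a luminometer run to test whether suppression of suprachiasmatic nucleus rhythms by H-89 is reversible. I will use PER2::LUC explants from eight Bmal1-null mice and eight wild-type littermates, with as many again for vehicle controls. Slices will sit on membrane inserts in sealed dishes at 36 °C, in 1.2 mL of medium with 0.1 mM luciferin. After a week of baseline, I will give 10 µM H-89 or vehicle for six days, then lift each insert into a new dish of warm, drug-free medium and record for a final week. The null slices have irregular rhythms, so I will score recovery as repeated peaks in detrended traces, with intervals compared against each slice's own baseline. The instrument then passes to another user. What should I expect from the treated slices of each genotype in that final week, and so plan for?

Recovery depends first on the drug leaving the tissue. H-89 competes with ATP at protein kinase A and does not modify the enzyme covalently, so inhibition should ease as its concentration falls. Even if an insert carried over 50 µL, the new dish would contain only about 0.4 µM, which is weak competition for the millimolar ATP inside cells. Removing the drug does not guarantee that a rhythm restarts, however, and here I would rely on what has been observed in experiments on these slices. After several days of H-89, one change of medium generally restores wild-type cycling straight away but leaves most Bmal1-null explants arrhythmic. They tend to resume after a second change. I could not have inferred that from the pharmacology, and it remains an unexplained pattern with only modest evidence behind it.

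Would your controls warn you? Vehicle-treated nulls would keep their irregular peaks and treated wild types would recover, so both would make the washout look adequate. You could easily mistake the silent nulls for lasting damage.

Expect recovery in that week mainly from the wild types, and schedule a second washout at its end. Give every group the same transfer into 1.2 mL of fresh, warm, drug-free medium containing 0.1 mM luciferin, reseal, and record for at least seven further days. Repeated peaks appearing only then, judged against each null's own baseline, would show that its suppression was reversible after all. Move the handover back a week before you start the run.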